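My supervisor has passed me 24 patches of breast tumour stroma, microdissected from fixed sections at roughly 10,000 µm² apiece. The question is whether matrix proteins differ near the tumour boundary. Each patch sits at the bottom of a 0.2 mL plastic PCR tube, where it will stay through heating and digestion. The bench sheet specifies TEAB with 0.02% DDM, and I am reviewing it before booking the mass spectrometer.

Is there any reason to change the buffer? I would drop DDM for droplets hanging from Teflon, where there is probably little adsorption and detergent can reduce identifications. Even that varies among labs, and I would check it on matched regions. But these patches stay in plastic tubes, whose walls can take up much of such a small sample. The detergent is there to limit exactly that loss. I will keep the 0.02% DDM, follow the sheet, and run blanks alongside.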